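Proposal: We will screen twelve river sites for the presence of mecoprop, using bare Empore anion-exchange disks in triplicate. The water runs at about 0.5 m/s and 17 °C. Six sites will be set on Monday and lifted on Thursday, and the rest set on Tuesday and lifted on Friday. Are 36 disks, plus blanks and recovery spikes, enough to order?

Review: That count assumes that every collector left unprotected in a current comes back fit to analyse. When an exposure outlasts the material, replicates tend to fail together, because all have been out equally long. For these disks, in water like yours, structural integrity can start to go after about seven days, for reasons unknown, and later disks are hard to process at all.

Both of your groups, however, spend three days in the river. That falls within the one to four days for which bare disks suit presence-or-absence screening, and their faster uptake is useful over so short a stay. The order is sufficient, and the disks can go out uncovered. Condition them with acetone, methanol, water, 1 M sodium hydroxide and water, keep them wet, and follow the schedule as written.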